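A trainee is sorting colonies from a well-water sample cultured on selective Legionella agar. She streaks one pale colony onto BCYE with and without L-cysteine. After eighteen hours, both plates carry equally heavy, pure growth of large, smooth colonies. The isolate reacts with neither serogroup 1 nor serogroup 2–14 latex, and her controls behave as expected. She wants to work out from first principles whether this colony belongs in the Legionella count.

Start with how the paired plates produce their result. They differ in one nutrient, L-cysteine. An organism that needs it grows only on the supplemented plate, while one that supplies its own grows about equally on both. Legionella normally needs it, and takes several days to form colonies even when it is provided.

Next, consider when that reasoning breaks down. Some environmental L. pneumophila manage slow, sparse growth without cysteine, even after subculture, and also fail to react with latex. Such a strain gives typical Legionella colonies on complete BCYE and later, thinner growth on the deficient plate. That pattern must be held as presumptive until mip qPCR or MALDI-MS settles it, because both routine tests can be wrong together.

Now compare that expectation with her plates. This isolate produced large colonies in eighteen hours and grew equally heavily on both media. It is far too fast for Legionella, and removing cysteine cost it nothing. The exception does not apply, so the ordinary reading holds.

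She should proceed as usual:

1. She records the acceptable controls, which show that the media and reagents worked.
2. She records the pure, equally heavy overnight growth on both plates. Purity matters because a fast grower in a mixed streak could hide a slower organism.
3. She notes the negative latex reactions, which agree with the growth result.
4. She classifies the isolate as non-Legionella and excludes this colony from the count. That decision needs no molecular identification.
5. She incubates the original plates for the full prescribed period and assesses any other suspect colonies separately.
6. She calculates the concentration from the confirmed colonies and the volume of original sample plated.

The rejection applies to this colony. The result for the whole sample depends on what else grows.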